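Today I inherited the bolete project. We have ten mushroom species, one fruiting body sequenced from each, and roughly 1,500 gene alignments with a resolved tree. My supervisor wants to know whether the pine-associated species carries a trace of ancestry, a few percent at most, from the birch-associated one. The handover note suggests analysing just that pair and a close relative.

Each mushroom's two genome copies were collapsed into one sequence, leaving little information about population sizes. That may be why weak bpp signals can flip, however decisive they look, when species or other gene-flow events are added. The evidence is thin, so I'll check directly.

I'll start with all ten species, then run triplets and sets of five, fitting the larger sets with and without major exchanges elsewhere. I'll claim introgression only if Bayes factors stay above 100 throughout, including with all ten. If verdicts disagree, my answer is "unresolved".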